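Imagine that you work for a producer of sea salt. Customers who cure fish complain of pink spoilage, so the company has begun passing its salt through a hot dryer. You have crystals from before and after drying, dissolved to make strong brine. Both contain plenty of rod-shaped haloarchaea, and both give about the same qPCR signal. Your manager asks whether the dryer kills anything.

You cannot tell yet, because dead cells supply template too. Propidium monoazide, or PMA, silences their DNA, but brine weakens it and the archaeal S-layer apparently gets in its way. Add water, and you may burst the living.

So trade some salt for sugar. *Halobacterium* holds together in 2 M NaCl, 25 mM KCl and 15% sucrose. In that buffer, ten minutes with 5 mM EDTA breaks up the S-layer, and rods become spheres. Give half your sample 50 µM PMA. Keep both halves dark for ten minutes, illuminate them on ice at 470 nm for forty, lyse in water, and amplify roughly 580 bases.

Remember that pairing of EDTA and a long target. Together they should delay dead cells by over ten cycles. Expect only six or so without EDTA, and three with a short target.

Subtract the live control's delay from your sample's, call that d, and the membrane-intact fraction is about 2^−d. Support comes from a single strain, so first test live and killed cultures of your own salt's inhabitants.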